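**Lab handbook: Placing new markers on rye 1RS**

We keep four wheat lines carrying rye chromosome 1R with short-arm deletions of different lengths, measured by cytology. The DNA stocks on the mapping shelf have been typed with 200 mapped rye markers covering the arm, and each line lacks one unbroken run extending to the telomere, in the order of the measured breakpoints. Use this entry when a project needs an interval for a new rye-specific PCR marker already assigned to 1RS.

1. Run the marker on all four lines, with intact 1R and plain wheat controls, to confirm that bands come from rye.
2. Read presence as proximal and absence as distal. This rule fails when supposedly deleted sequence survives in the genome, as in wheat 1AL6. Our dense typing shows nested losses with no retained distal patches, so further validation is unnecessary.
3. Report the interval between the breakpoints of the longest arm lacking the marker and the shortest arm retaining it, since these bracket its position. Use the centromere or telomere if all lines agree.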